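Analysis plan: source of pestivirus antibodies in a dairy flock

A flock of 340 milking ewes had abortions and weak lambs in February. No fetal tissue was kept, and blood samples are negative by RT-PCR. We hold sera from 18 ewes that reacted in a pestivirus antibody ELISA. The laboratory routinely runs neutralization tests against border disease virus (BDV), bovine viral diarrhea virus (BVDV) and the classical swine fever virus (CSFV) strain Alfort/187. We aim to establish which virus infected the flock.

CSFV will be represented by both genotypes 1 and 2 from the first run. Sheep infected with a CSFV-related ovine pestivirus can neutralize genotype 2 strongly, yet neutralize genotype 1 strains such as Alfort/187 less well than BDV. Our routine panel could therefore call them BDV cases, with no high CSFV titer to prompt further testing.

1. We will test Alfort/187 alongside two genotype 2 strains, Diepholz and Catalonia01, since a serum can differ severalfold even between these two. All CSFV work will take place in an authorized laboratory.
2. The panel will also contain BVDV-1, BVDV-2, two BDV strains including a local one, and the CSFV-related ovine virus if obtainable.
3. Sera will be titrated in parallel to endpoint, allowing for titers in the tens of thousands.
4. For each serum, we will keep the highest titer within each species, without averaging, and divide the leading species' titer by the runner-up's. Assignment requires a ratio of at least four and agreement across ewes. Other results will be indeterminate.
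5. If genotype 2 CSFV exceeds BDV and BVDV at least fourfold, we will suspect a CSFV-related ovine pestivirus, however low Alfort/187 reads. We will refer the result to the veterinary authority, because these titers neither prove nor exclude CSFV itself.
6. We will report probable BDV only if its lead also holds over genotype 2 CSFV.

A CSFV E2 blocking ELISA will provide support, although it cannot separate CSFV from its ovine relative. We will seek RNA in later placentas, fetuses or weak lambs and sequence it, since CSFV PCR targeting the 5′ untranslated region can cross-react too.

The evidence for this pattern is thin, and its specificity is unmeasured. Older infections, mixed exposures or other isolates may behave differently, so our assignment will remain provisional until a sequence confirms it.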